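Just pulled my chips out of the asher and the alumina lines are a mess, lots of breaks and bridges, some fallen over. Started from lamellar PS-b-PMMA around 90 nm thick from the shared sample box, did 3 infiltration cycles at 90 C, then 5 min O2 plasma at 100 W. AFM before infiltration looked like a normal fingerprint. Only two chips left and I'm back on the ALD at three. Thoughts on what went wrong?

My best bet is that the film is too thick. With a typical period of 30 to 50 nm, 90 nm leaves tall, narrow walls of porous alumina that lean, touch and tear as the polymer burns away. AFM only shows the surface, so there may also be buried tilts and connections that get copied into the oxide. I'd use 30 to 40 nm if you can find or make a film on a neutral substrate before three.

The next suspect is too little alumina, particularly deep in the film, which gives fragile, broken lines. Check that you ran an infiltration recipe with static holds, since ordinary ALD pulses are far too short. Try about five minutes each for TMA and water, with purges at least as long, and four or five cycles. Don't trim the purges, because leftover precursor deposits a skin that bridges lines. The ash may also be too aggressive, so try about 50 W in one-minute bursts with cooling between, until the thickness stops changing.

Before three, cleave a failed chip and look at the edge in the SEM if you can. Continuous but toppled walls point to height, a tangled network points to buried defects, and wispy lines or a crust with little underneath point to poor infiltration. Check the thickness of the two remaining chips too, since they came from a shared box.

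If those are all you have, cleave them, run just a couple of pieces with the longer holds, and ash one at a time. Include a scrap of plain PMMA film if there's one around, as the oxide left after ashing confirms uptake. If the lines still fall, save the remaining pieces and move to a thinner film.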